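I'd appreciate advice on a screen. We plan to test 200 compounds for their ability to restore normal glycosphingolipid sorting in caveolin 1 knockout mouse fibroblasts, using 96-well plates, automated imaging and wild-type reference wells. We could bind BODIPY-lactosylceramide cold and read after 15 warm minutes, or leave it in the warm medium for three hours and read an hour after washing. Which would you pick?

Consider how much traffic each version puts through the cells. When a process limits performance only at high throughput, a low-throughput assay hides both its failure and its repair. Screens for better enzyme secretion in the fungus Trichoderma meet this problem: good clones can be invisible in young cultures and detectable after days of induction, probably because only then is their machinery stretched.

Your 15-minute wells are the young cultures. Caveolae are a slow, minor way in, and other routes probably account for most of the early signal. Untreated knockouts would already resemble wild type, leaving nothing to correct, and you would lose any real hits.

Pick the second version, because missorting can emerge under sustained lipid excess. Use 5 µM albumin-complexed probe for 3 hours at 37 °C, followed by the 1-hour chase, with 20 nM LysoTracker Deep Red toward the end. Score each cell's lysosomal share of the probe. The phenotype isn't consistent across laboratories, so run a pilot plate before committing compounds. It should show the genotypes separating after loading and matching after 15 minutes.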